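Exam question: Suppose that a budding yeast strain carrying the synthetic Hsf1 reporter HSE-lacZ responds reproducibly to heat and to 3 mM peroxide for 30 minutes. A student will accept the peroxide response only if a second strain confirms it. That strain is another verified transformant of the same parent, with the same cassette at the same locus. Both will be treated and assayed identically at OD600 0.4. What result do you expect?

Model answer: Acceptance here depends on two tests agreeing. Such a rule loses true findings when the tests are sensitive to different things. Among heat-responsive Hsf1 reporters, HSE-lacZ can favor peroxide over starvation, and tagged Hsp26 and Btn2 starvation over peroxide, probably reflecting separate activation pathways. The pattern isn't consistent between laboratories, so anyone combining those types should check each against each stress.

For that conflict to arise, something must differ between the reporters. These share their promoter, protein, locus, background and assay, and the construct already responds to this treatment. The second strain should therefore show similar induction, within experimental scatter. The student should proceed, dividing treated by mock activity for each strain, and read agreement as ordinary replication in an independent transformant.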